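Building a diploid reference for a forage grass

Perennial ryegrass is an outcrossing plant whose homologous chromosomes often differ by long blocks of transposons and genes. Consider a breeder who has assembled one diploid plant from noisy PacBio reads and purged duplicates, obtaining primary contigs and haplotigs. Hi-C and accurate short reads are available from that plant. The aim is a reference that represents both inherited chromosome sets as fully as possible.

Phasing should conserve the sequence supplied to it, but FALCON-Phase may not. Its default placement reduces each haplotig to the interval that aligns with the primary. Terminal sequence unique to one homologue is then silently dropped, sometimes amounting to a few percent of the assembly.

The remedy is to modify the script that converts alignments into placements. For every placed haplotig, set start = 0 and end = haplotig length, while still locating it on the primary by alignment. Repeat placement and mincing. Allowing for unplaced haplotigs, the minced total should nearly equal the combined input.

Retention is verified with short-read k-mers. Run Merqury on the input and then on both phases together. Growth of the missing k-mer peak at half the homozygous depth signals lost heterozygous sequence.

Pseudohaplotypes suit scaffolding and annotation, but they copy primary sequence wherever no haplotig exists. Differences should therefore be called by aligning unzip-style haplotigs to the phased primaries.

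The modification has had little testing and does not guarantee correct placement or phase. It is unnecessary where these checks show little loss under default settings.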